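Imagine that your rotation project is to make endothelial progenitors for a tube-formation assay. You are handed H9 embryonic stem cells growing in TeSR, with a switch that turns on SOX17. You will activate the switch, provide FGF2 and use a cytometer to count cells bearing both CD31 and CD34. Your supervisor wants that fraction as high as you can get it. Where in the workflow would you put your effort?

Put it into the weeks before induction. Grow those H9 cells in E8 for several passages, and around ninety percent will become double positive. Leave them in TeSR, polishing only the induction, and you give up purity. I would try three passages, though I would lengthen that if a fourth or fifth kept improving conversion. I would also use E8 for another line when changing is cheap. When it is expensive I would compare first, and equal purity at harvest would persuade me to stay put. For your H9 cells, order E8.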